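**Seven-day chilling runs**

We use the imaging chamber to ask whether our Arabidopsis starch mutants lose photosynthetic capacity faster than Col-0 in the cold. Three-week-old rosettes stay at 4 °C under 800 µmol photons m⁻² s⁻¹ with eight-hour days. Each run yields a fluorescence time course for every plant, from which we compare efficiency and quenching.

1. **Set daytime measurements 60 minutes apart.** More frequent saturating pulses can substantially inhibit chilled rosettes and imitate cold injury, even when they supply under 1% of daily light.
2. **Raise the light gradually, acclimate for a day and record one warm day.** This separates the response to light from the response to cooling.
3. **Take Fo and Fm before dawn.** The night provides dark adaptation for Fv/Fm = (Fm − Fo)/Fm.
4. **Record F′ and Fm′ at each hourly point.** These give operating efficiency, ΦPSII = (Fm′ − F′)/Fm′.
5. **For quenching components, darken for only two minutes and pulse again for Fm″.** Most fast quenching relaxes by then, and longer darkness risks additional stress. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1.
6. **Keep a matched tray out of reach of daytime pulses.** The hourly rule has little evidence behind it, so compare Fv/Fm daily and ΦPSII once on day seven. Extend the interval if the main tray lags. Shorten it only after a full-length pilot with our pulse settings shows no penalty.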